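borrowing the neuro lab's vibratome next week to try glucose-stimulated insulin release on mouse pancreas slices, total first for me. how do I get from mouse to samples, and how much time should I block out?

Block out a full day, about six to seven hours to frozen samples, plus half a day for the ELISA. Practise on a spare mouse, because the duct injection is the hard part.

1. Prepare HEPES-buffered Krebs with 3 mM glucose, and 1.9% low-melting agarose in BSA-free buffer held at 37 to 40°C. Add 0.1% BSA and 0.1 mg/mL soybean trypsin inhibitor to the incubation buffers (one hour).
2. Euthanize the mouse, clamp the duct at the duodenum and inject about 3 mL of agarose into the common bile duct with a 30G needle. Chill immediately with cold buffer (30 minutes).
3. Trim well-filled pieces to about 5 mm, embed in agarose and glue to the stage (30 minutes).
4. Cut at 140 µm in ice-cold buffer, advancing at about 0.1 mm/s (90 minutes).
5. Rest the slices for an hour in 3 mM glucose at 37°C, changing the buffer once.
6. Incubate three islet-containing slices per well in 500 µL, with at least four wells, for 30 minutes at 3 mM, then 30 at 16.7 mM.
7. Spin and freeze each supernatant, and extract the slices in acid ethanol for insulin content.

If you miss the duct, inject agarose directly into the lobes at several spots. Ask whether the vibratome ever cuts fixed tissue, and if so use a separate tray, since fixative residue kills slices.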